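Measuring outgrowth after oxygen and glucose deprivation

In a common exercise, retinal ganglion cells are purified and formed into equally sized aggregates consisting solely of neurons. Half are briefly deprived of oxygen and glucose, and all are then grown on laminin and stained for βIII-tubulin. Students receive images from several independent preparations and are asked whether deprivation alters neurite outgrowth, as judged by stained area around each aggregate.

Stained area accumulates as tubulin-containing structures spread over the substrate. Around explants of ischemic retina, these include migrating Müller cells and astrocytes, some expressing βIII-tubulin, so one must co-stain for GFAP and count GFAP-negative axons at a fixed distance. These aggregates contain only neurons, so there are no glia to inflate the signal, and area is appropriate. Mask the cell bodies, apply one threshold to coded images, and measure the remaining labeled area. Average by condition within each preparation, then compare the paired means.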